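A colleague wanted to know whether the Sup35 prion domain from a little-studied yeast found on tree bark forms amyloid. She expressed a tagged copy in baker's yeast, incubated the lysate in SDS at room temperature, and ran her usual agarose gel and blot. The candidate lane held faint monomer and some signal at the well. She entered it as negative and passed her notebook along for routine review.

This negative is premature. Amyloid from an untested domain can remain in the well until it has been boiled, so an unheated lane cannot settle the question.

She should rerun the lysate as a pair in 1% SDS, boiling one aliquot for about 7 minutes and leaving the other unheated. A known heat-sensitive prion should lose its smear in the same bath. If her candidate smears under either treatment, she has evidence of amyloid worth checking with thioflavin T. She should not insist that boiling reduce it to monomer, since resistant polymers may dissolve only partly.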